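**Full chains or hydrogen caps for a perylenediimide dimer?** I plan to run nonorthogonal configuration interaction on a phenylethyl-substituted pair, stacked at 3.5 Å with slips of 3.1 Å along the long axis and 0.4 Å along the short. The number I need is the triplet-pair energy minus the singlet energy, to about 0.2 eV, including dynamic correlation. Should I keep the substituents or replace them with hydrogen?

**Best answer:** Cutting pieces off molecules that touch calls for some thought, since a piece can be irrelevant to its owner and still affect an interaction with the neighbour. At your slips, chain hydrogens probably do just that. Removing them can change the singlet fission coupling up to about twofold, so anyone ranking couplings should keep at least ethyl.

For that error to matter, though, the result has to be sensitive to the coupling. You want an energy difference, set mainly by the singlet and triplet energies of the individual cores. Capping shifts monomer excitations by about 0.05 eV or less, and hydrogen caps give fission energies good enough for your tolerance. Use hydrogen, keep the crystal geometry, and spend the savings on the correlation treatment.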